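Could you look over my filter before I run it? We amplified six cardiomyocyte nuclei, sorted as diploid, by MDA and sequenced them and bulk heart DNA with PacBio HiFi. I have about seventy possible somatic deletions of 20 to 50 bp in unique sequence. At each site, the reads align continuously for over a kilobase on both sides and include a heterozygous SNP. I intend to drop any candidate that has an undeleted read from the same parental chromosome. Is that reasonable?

Yes, run the filter as you describe it. I would loosen it if you were working with short reads, because an aligner given only a little sequence beyond a breakpoint may clip or place the read wrongly. Real deletions then acquire apparent reference reads, and it pays to let one through.

Your reads have long, unique anchors on either side, and at HiFi accuracy a loss of 20 to 50 bases shows up as a plain gap. A read containing those bases came from a molecule that had them. When deleted and intact molecules share a haplotype in one diploid nucleus, you should suspect an amplification artifact.

Sort the reads at each site by SNP allele. Ask for at least two deletion reads on one haplotype, no intact reads on it, and no deletion reads on its partner. Then use the heart bulk to remove inherited variants, setting aside sites it covers poorly. Keep your usual chimera checks, including the one for inverted segments, since MDA makes chimeras whichever instrument reads the product.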